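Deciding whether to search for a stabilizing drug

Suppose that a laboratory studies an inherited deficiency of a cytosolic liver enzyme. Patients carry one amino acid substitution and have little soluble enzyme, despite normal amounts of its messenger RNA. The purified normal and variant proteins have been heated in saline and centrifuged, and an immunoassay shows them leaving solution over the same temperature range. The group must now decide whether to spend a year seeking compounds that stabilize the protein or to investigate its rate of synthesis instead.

Curves of this kind arise as heated molecules lose their native shape, stick together and sediment. The sticking depends on their surroundings. In cytosol, other macromolecules occupy much of the space and push proteins towards association. A substitution can therefore be silent in saline and damaging under crowding, and abandoning stabilizers now could mean acting on a false negative.

The deciding experiment heats both proteins in both environments. Prepare each at 1 mg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol, an amount too small to crowd. With a positive-displacement pipette, combine one part protein with three parts of either this buffer or 40% (w/v) Ficoll 70 made in it. The mixtures contain 250 μg/ml protein and either no Ficoll or 30%.

Incubate the four mixtures side by side for two hours, at least in triplicate, leaving matched portions at 4°C. Survey 37–70°C first, then every 2°C near the transitions. Cool the tubes, centrifuge for 20 minutes at 10,000 × g, and measure the supernatants by polyclonal ELISA.

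Divide each value by its own cold control and fit the midpoint, T50. Within each medium, find ΔT50 = T50(variant) − T50(normal), and then calculate ΔT50(Ficoll) − ΔT50(buffer). Give confidence intervals for all three. A clearly negative final value shows a disadvantage that saline concealed and supports seeking stabilizers under crowded conditions. Agreement in both media weakens that case, although this assay cannot exclude faulty folding inside cells.

Confirm the answer before spending the year. Ficoll retards sedimentation and can disturb the ELISA, so repeat with cooled samples diluted to one low Ficoll concentration and standards to match. Look for soluble oligomers by gel filtration, check for disulphide-linked dimers if a cysteine was gained, and compare activity at 37°C. Experience is too limited to predict a typical shift. Varying the Ficoll concentration and trying dextran and sucrose helps to separate crowding from other solute effects.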